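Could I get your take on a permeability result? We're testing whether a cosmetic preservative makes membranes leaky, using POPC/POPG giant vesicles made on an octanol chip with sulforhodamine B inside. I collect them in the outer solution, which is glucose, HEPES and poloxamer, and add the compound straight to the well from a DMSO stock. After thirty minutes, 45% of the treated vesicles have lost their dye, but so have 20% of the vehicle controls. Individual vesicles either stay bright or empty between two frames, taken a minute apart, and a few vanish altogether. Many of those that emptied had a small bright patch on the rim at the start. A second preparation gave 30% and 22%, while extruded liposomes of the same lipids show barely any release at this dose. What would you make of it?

I wouldn't call this preservative-induced permeability yet. My best bet is that vesicles carrying residual octanol are rupturing or opening transient pores, perhaps helped by the compound. The bright patches are probably octanol pockets, 20% loss in controls indicates a fragile preparation, and your excess over vehicle fell from 25 points to 8 on repeating.

There are three things to address, in this order:

- Residual octanol is the main suspect. Rescore your existing movies by whether each vesicle started with a patch, including the survivors, and count disappearances separately. If losses concentrate in patched vesicles in both groups, allow longer for dewetting and analyse only those that start clean.
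- Adding DMSO stock directly creates a brief, concentrated plume. Premix it in outer solution at twice the final dose and gently add an equal volume, keeping final DMSO around 0.1% and osmolarity matched. Include a buffer-only addition to separate solvent from handling effects.
- Poloxamer can alter membrane stability and bind the preservative, and your extruded liposomes presumably lack it. Wash the giant vesicles into matched glucose and HEPES, and use BSA-coated wells to limit bursting on glass.

The quickest bench test is to repeat the extruded assay in the same outer solution, with and without a little octanol. If the preservative causes release only with octanol present, you have a likely explanation. Match total lipid as closely as you can, because the same dose gives far less compound per lipid in a concentrated suspension, which could hide a real effect. Finish with detergent to confirm full release is detectable.

Abrupt emptying can also reflect real pore formation, so the deciding experiment is a dose series on electroformed or gel-assisted vesicles, using three independent preparations as your replicates. Image every few seconds at low light and aim for control losses below about 5%. Dose-dependent emptying there would convince me that the preservative itself makes membranes leaky.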